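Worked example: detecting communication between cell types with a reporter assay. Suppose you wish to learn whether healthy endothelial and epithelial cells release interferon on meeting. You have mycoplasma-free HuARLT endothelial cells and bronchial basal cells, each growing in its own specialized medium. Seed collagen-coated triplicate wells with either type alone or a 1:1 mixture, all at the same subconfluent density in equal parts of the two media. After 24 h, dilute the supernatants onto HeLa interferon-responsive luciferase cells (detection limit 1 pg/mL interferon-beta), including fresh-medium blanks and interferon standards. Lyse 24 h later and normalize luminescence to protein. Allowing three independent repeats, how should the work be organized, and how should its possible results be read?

I first ask what distinguishes the mixed wells besides the cells meeting. Medium, collagen and total density are matched. Each type is present at half its monoculture number, so without interaction I expect the average of the two monocultures' interferon concentrations.

Could dying cells release nucleic acids that induce interferon? The blended medium might stress either type, but the monocultures share that stress. It could fail to cancel if one type died and only the other sensed the debris. That would probably require appreciable death, which seems unlikely in clean, subconfluent cultures kept for 24 h with half their usual medium. I would inspect them at harvest and pursue this only if they looked damaged.

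I also notice that samples contain spent medium, whereas blanks and standards are fresh. Short conditioning and dilution should make that difference small, the monocultures share it, and protein normalization handles modest differences in reporter growth.

I would therefore proceed as planned, running all three cultures together in each repeat, diluting equally, and putting blanks and standards in the same medium blend on each reporter plate. I would convert readings to interferon-beta equivalents and average the triplicates within each repeat. A coculture consistently above both monocultures and the detection limit indicates that meeting induces interferon activity, though it does not identify the producer or prove that contact is required. A value near the monoculture average indicates no added release, and a lower one suggests suppression or consumption. If everything matches the blanks, any release is below 1 pg/mL multiplied by the dilution factor.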